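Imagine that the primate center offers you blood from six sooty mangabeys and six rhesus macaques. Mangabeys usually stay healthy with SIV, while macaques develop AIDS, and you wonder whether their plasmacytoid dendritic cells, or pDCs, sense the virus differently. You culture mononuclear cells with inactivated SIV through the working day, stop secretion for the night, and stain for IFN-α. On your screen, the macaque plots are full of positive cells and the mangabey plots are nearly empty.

If you announce that mangabeys cannot sense the virus, you may be mistaking a short response for a missing one. Both species raise IFN-α mRNA several hundredfold by two hours. Macaques keep it elevated, but mangabeys wind down to baseline overnight. Your antibody sees only what remains inside the cell, and by evening much of the mangabey interferon has already left.

So add brefeldin A, at 10 µg/mL, two hours after the virus in both species. Harvest at eighteen hours and count positive pDCs, with unstimulated and microvesicle wells as negative controls and 10 µM CL097 as the positive. Expect roughly two thirds of macaque pDCs and two fifths of mangabey pDCs to respond to virus, with wide variation among mangabeys. Start the moment the blood arrives, too, because a few hours on the bench may sharply weaken mangabey cells.

Now, direct evidence on how much block timing and processing delays matter is thin. Before you claim a defect, split one draw among blocks at two, four and eight hours, and follow mRNA in unblocked cells. Strong early message with weak staining should send you back to your timetable.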